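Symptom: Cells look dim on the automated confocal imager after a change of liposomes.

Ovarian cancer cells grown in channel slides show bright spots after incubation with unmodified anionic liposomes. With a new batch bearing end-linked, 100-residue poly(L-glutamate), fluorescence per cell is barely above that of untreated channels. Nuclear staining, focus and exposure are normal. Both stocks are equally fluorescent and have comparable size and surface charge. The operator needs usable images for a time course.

Likely cause: The coating may be blocking binding. Unmodified liposomes stick to cells already, and a dense poly(L-glutamate) graft can remove about nine tenths of that association with little change in charge. A water-rich brush is the probable explanation. Longer exposure brightens autofluorescence too and cannot replace missing particles.

What to do:

1. Confirm the polymer and its attachment, which matter most. Poly(L-glutamate) adsorbed onto a poly(L-arginine) layer can raise association around tenfold, whereas adsorption straight onto cationic liposomes is unlikely to help. Other grafts can be beneficial, including lipid-anchored hyaluronan on liver cancer cells rich in CD44.

2. Check the loading. Expect suppression near 0.15 weight equivalents of polymer to lipid. Long charged chains can cover gaps of several nanometres between anchors. Adding more polymer produces discs or micelles.

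3. Estimate the expected intensity as A + r(S − A). Here A is untreated-cell intensity, S is total intensity with unmodified liposomes, and r is relative association, initially 0.1. If A is 200 and S is 2,200, expect about 400.

4. Measure r in your slides. Image unmodified liposomes at the usual dose alongside grafted ones at 1, 3, 10 and 20 times that dose, keeping settings fixed. Subtract A and correct for particle brightness. Using only the linear range, divide grafted intensity per dose by the unmodified value.

5. Interpolate a working dose, which should lie near 1/r times the original. Check viability and residual fluorescence after washing. Reserve about ten times the usual lipid, plus enough for step 4.

6. If intensity plateaus below what you need, change to unmodified or layered particles.

Limits: The tenfold estimates rest on bulk fluorescence in one ovarian line and cover both surface-bound and internalised material. A higher dose is not guaranteed to restore the image. Sparse grafts, shorter chains and terminal ligands may behave differently, so repeat step 4 whenever the coating or cells change.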